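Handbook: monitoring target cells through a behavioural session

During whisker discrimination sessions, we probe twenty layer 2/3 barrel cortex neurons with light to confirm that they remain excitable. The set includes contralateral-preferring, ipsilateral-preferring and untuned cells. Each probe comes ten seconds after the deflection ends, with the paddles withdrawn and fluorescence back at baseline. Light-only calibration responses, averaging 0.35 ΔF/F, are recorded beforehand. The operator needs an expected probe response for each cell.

Tuning matters for this prediction when light and whisker input arrive together. Well-driven cells then reach about the sum of their separate responses, while untuned and oppositely tuned cells fall roughly 0.1 ΔF/F short. Here the probe comes ten seconds later, long after the inhibition recruited by the deflection has faded, so the ordinary calibration applies.

1. Set each cell's expected response to its own light-only mean, because light is the only stimulus being delivered. The group should average about 0.35 ΔF/F.
2. Apply that rule to every tuning class. Subtracting an allowance from untuned cells would set their expectations too low and could hide a real loss of excitability.
3. Keep the power, duration, baseline and measurement window the same as in calibration, so that the amplitudes are comparable.
4. Average several probes and compare the result with the calibration variability, since single trials are noisy.
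5. If responses decline persistently, check focus, targeting and delivered power, because drift in any of them can weaken activation.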